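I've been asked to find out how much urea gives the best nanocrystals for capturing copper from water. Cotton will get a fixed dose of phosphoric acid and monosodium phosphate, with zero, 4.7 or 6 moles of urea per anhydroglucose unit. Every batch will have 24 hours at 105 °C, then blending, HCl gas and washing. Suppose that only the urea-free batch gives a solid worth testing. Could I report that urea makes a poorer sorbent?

I would be varying an ingredient while fixing the time allowed for getting rid of it, with no rinse until the end. In that kind of design, the samples reach the next treatment with different amounts left over. An apparent effect of the recipe may really be an effect of stopping early.

My ingredient is urea, and at the 4.7 ratio it and its labile products take around 55 hours to finish decomposing. At 24 hours, that batch will be undercured, and presumably the richer one too. Such cotton can look perfectly dry and white, yet blacken the moment it meets room-temperature HCl gas, with no recovery on washing. The residues are probably to blame. I would be rejecting those recipes without ever learning how well they bind copper.

So I couldn't report that. I'll cure each urea batch to its own mass plateau, allowing two to three days at 105 °C with ventilation, and possibly more for the richest. For each, I'll plot mass over initial dry solids, which should settle slightly above 1 − (urea mass / initial dry solids). I'll test a little of each in the gas, and extend the cure of any that blackens before comparing copper uptake.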